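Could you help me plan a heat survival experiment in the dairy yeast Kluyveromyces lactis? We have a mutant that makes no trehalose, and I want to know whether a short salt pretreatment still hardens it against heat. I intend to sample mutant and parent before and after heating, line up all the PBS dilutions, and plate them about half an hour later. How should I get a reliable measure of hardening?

Most people would divide heated by unheated counts and trust handling losses to cancel. They cancel only when equal, and salt or heat could change them, creating or hiding hardening. Candida lacking trehalose loses viability in PBS, probably through osmotic shock, so check whether your yeast does too.

Dilute both strains, from each treatment, into 1 M sorbitol, PBS and their culture medium. Plate after your full half hour and express recovery relative to medium. Unless sorbitol recovers poorly, adopt it for all samples and plate promptly. Keep PBS only if recovery is unaffected everywhere.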